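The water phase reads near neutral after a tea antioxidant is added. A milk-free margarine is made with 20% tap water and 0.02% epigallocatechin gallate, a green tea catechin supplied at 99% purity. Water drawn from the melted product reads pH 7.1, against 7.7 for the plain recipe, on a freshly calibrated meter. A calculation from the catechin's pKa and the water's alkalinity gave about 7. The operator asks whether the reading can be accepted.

Accept the reading. Calculating from the named active compound can overestimate pH by two or more units when the ingredient is a commercial blend, because the rest of the powder may include stabilising acid. This ingredient is 99% pure, so the catechin is effectively the whole preparation and the usual calculation applies. At about 1 g/L in the water, an acid with a pKa near 8 should lower the pH of bicarbonate-containing tap water only modestly. Prediction and measurement agree, so record pH 7.1 and continue with routine production checks.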